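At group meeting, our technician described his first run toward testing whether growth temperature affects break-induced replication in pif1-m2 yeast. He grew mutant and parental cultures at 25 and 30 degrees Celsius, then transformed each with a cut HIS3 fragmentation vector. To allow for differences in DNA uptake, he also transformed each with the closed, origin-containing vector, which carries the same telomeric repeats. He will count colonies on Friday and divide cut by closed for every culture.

His closed vector may give no colonies in pif1-m2, however competent the cells are. The telomere seed is the suspected cause, though evidence covers only one vector, so he should pilot it beside a seed-free HIS3 CEN/ARS plasmid. A missing denominator prevents calculation, and a reduced one exaggerates repair. He should rerun both temperatures with equal amounts of cut vector and seed-free plasmid, dividing cut by seed-free counts after correcting for fractions plated. The parent needs that same control, since switching plasmids shifts the ratios and makes the first run's values incomparable.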